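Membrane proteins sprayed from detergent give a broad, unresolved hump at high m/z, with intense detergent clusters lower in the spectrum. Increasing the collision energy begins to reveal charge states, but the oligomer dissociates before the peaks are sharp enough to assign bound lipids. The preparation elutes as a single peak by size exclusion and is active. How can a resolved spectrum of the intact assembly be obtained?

The most effective change is usually a detergent that leaves at lower energy, because the present micelle is evidently harder to remove than the oligomer is to break. Screen C8E4 first, then LDAO, at twice the critical micelle concentration (about 0.5% and 0.05%, respectively) in 200 mM ammonium acetate. Both also lower the charge, which protects the assembly. Exchange just before spraying and recheck size exclusion and activity, since either can destabilise proteins or strip lipids. Oligoglycerol detergents are a milder alternative.

Intense clusters also suggest excess detergent. Concentrators accumulate micelles, so use the largest cutoff that retains the protein and make size exclusion or a spin column the last step.

If the protein needs its current detergent, reduce the charge with 5 to 10 mM imidazole, or try negative mode. Then vary source and collision cell activation separately, in 10 V steps. Stripping the micelle in the source often works better, and higher collision gas pressure and finer tips can help.

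Peaks that stay broad after the detergent clusters have gone usually carry salt or a mixture of lipids. Desalt again, then try progressively longer detergent washes, stopping before the oligomer suffers. Identify the lipids from an extract and add candidates back singly.

If no detergent works, try nanodiscs or amphipols, although these usually need more activation.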